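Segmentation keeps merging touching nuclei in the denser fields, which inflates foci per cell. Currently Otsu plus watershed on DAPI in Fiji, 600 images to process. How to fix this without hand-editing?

I'd replace Otsu and watershed with StarDist, which separates touching, roughly oval nuclei well and usually needs no training for DAPI.

1. Enable the StarDist, CSBDeep and TensorFlow update sites in Fiji. Pick about 15 test images spanning your conditions and densities.

2. Run StarDist 2D on DAPI alone with the Versatile (fluorescent nuclei) model. Start with the defaults: percentile normalisation of 1 to 99.8, probability about 0.5 and overlap about 0.3 to 0.4. Raise the probability threshold if it picks up debris, and lower it if dim nuclei are missed.

3. Check the scale if nuclei get fragmented, especially at 63x or 100x. Downsample until they're roughly 30 to 40 pixels across, then enlarge the label image without interpolation. Always count foci at the original resolution.

4. Exclude nuclei touching the border and tiny fragments. Be cautious with an upper size limit, since it can discard real G2 or polyploid cells. Assign foci using the labels directly, because converting to a binary mask joins neighbours again.

5. Compare against manual nuclear counts in your test images, aiming for only a few percent merges or splits, with similar errors across conditions. Plotting foci against nuclear area and integrated DAPI helps reveal remaining doublets.

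6. Freeze the settings and run all 600 with a macro, saving outline overlays and one row per nucleus. Skim the overlays as a montage, and check whether foci per nucleus still rises with field density.

Cellpose is the better choice if your nuclei are lobed or irregular. If you'd rather keep a classical pipeline, blur with a sigma of about 2 pixels and use MorphoLibJ's Distance Transform Watershed, lowering the dynamic setting until pairs split. If nuclei actually lie on top of each other in projections, segment the stacks in 3D or exclude those clumps by a fixed rule, and plate more sparsely next time.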